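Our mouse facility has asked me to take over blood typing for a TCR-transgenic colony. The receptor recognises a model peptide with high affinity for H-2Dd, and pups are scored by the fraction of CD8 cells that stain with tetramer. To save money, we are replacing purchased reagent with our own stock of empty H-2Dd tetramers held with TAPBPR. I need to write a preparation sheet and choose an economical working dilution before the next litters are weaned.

My sheet has to span two days. However good the peptide, it enters chaperoned H-2Dd slowly, and after an hour TAPBPR would still be attached, beyond the reach of any wash. I'd need about two and a half times as much reagent for half-maximal staining, which eats into the savings. Only one peptide underlies that estimate, so I'll rely on my own titration for the dilution.

On the first day, I'll mix in a tenfold molar excess of peptide relative to monomer and incubate overnight at 4 °C.

On the second, I'll add tenfold molar biotin for an hour at room temperature, then pass about 1,000 volumes of PBS through a 100 kDa spin filter holding the sample. A batch passes only when SDS-PAGE shows that the 45–50 kDa TAPBPR band, visible in a no-peptide control, has gone. Failure means longer loading, a peptide-binding check and another wash.

Finally, I'll run dilutions on a known carrier's cells beside refolded and irrelevant-peptide tetramers. Each batch expires after three weeks at 4 °C.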